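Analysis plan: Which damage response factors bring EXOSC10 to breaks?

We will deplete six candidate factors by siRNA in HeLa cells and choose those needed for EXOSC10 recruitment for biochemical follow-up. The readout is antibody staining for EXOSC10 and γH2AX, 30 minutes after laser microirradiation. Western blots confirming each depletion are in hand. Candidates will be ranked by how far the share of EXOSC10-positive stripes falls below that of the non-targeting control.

Ranking requires visible stripes in the control, but untreated cells keep most EXOSC10 in bright nucleoli, leaving little stripe signal to lose. Every dish will therefore receive 40 nM actinomycin D for one hour before irradiation to move the protein into the nucleoplasm. The dose must remain selective for RNA polymerase I, since polymerase II inhibition would itself reduce recruitment.

We will verify equivalent release in unirradiated cells for each siRNA, because poor release could mimic a hit. Only then will we compare the percentages of γH2AX stripes containing EXOSC10.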